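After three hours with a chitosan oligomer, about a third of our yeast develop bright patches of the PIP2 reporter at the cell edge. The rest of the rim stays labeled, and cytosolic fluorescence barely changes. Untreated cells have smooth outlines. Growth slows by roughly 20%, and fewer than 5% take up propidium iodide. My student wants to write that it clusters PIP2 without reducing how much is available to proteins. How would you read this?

Neither claim follows yet. The reporter can stay on the rim while less PIP2 is available to other proteins, probably because it outcompetes the compound. For the patches, I'd suspect membrane infoldings first, since extra membrane looks bright without any PIP2 clustering.

- Lower PIP2 partway with myristoylated PI3K p110α, then count rim-labeled cells with and without oligomer. Sequestration predicts a larger drop than in kinase-dead controls.
- Co-image a general membrane marker, or add FM4-64 on ice. Matching enrichment suggests folds, while a raised reporter-to-membrane ratio supports PIP2 enrichment.
- Stain with calcofluor for wall ingrowths, and check that patchy cells exclude propidium iodide.
- Test availability with an endogenous effector such as tagged Slm1, and look for hypersensitivity in an mss4 mutant at semipermissive temperature.

For now, your student could write, "Treatment produced peripheral PIP2 reporter patches in about a third of cells, without appreciable redistribution to the cytosol. This does not exclude reduced PIP2 availability."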